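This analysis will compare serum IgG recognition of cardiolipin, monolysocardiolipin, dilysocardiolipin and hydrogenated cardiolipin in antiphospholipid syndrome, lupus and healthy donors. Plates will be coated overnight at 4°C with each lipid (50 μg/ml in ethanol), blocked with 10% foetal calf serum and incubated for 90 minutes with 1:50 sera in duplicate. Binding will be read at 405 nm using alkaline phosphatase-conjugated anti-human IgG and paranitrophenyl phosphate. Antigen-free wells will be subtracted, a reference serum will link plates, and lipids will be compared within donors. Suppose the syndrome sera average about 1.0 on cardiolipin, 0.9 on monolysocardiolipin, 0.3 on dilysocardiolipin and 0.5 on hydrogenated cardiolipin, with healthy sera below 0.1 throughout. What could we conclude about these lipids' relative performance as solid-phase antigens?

Let's start with what we put in each well. Cardiolipin is roughly 1,450 daltons, monolysocardiolipin 1,200 and dilysocardiolipin 930, while hydrogenation adds only about 1%. Equal masses therefore supply about 20% more monolyso and 55% more dilyso molecules. That runs opposite to the dilyso deficit and cannot explain the halving with hydrogenated lipid. We are also adding micrograms per well, far more than a monolayer, so we can set molarity aside.

Next we follow the lipids through coating, blocking and washing. With only two chains, dilysocardiolipin is more easily dispersed in water or extracted by serum albumin. Hydrogenated cardiolipin is less soluble in cold ethanol and packs into rigid deposits. Meanwhile, air can oxidise the unsaturated lipids, and the calf serum supplies β2-glycoprotein I, the lipid-bound protein that many syndrome antibodies actually recognise. Differences in retention and presentation could plausibly produce two- or threefold effects, and neither blank subtraction nor a reference serum would correct them.

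How much that matters depends on our claim. It would undermine a claim that antibodies specifically recognise a certain number of chains or an oxidised epitope. But we are asking about performance as solid-phase antigens, and staying on the plate and presenting cofactor are part of that performance.

We can therefore conclude that, under this protocol, cardiolipin and monolysocardiolipin perform similarly well, hydrogenated cardiolipin gives about half the signal, and dilysocardiolipin gives about a third. All four exceed the healthy signal on average, with the first two giving the widest separation. We shouldn't make much of 1.0 versus 0.9, and discrimination from lupus awaits those sera's results. If we later want to explain the ranking, we should measure the lipid and β2-glycoprotein I remaining after the final wash.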